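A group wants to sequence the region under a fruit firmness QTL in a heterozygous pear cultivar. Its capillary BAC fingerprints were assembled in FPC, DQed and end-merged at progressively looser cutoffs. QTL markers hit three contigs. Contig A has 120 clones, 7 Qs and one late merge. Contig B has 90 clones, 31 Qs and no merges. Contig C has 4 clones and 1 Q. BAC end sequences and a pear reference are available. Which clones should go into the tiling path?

**1. Why not review A's late merge and then pick clones?**

That usual check misses false joins from the initial build. The DQer only retries contigs at stricter cutoffs, so joins with strong band sharing survive with their questionable (Q) clones. A tiling path across one leads into an unrelated region.

**2. Which contig is most worrying?**

Divide Qs by total clones, and look first above roughly 20%. B, at 34%, outranks A, at 6%. Discount C's single Q. Results are mixed between labs, so check whether Q-rich contigs in this map prove chimeric more often than random low-Q ones.

**3. What must happen before picking?**

Since the data exist, align repeat-masked ends from every contig. Keep unambiguous, consistently oriented pairs within about twice the mean insert length. Two or more clones on each of two chromosomes establish a chimera. Look for distant clusters within a chromosome too. Try a stricter rebuild, but expect most chimeras to hold and need manual splitting by their anchors. Then tile the pieces that map to the QTL.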